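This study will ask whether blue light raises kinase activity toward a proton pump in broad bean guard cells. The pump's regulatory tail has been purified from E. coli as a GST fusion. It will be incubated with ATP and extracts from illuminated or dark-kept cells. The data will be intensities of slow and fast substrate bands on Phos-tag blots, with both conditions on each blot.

Conventional endpoint scoring credits the extract with every shifted molecule, including any phosphorylated by the bacterial host. Because that background is poorly characterized, we will screen each batch for a phosphatase-sensitive slow band specific to Phos-tag gels. Positive batches will be treated with untagged alkaline phosphatase, unless priming phosphate is required, then repurified to remove the enzyme and rechecked. Both conditions will share one batch. Since stripping may be incomplete, each reaction will have a matched time-zero sample. The primary outcome will be f(end) − f(zero), where f = slow/(slow + fast).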